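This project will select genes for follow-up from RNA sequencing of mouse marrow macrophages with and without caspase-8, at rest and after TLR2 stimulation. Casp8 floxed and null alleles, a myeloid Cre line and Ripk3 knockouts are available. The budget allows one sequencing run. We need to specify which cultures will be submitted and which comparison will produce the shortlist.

The primary contrast will be Cre-positive versus Cre-negative flox/flox cells with RIPK signaling intact. Such marrow can produce deficient macrophages in 100 ng/mL M-CSF without rescue. Necrostatin-1 and Ripk3 deletion each suppress some TLR cytokine responses, so applying either throughout could remove candidates from the shortlist. Necrostatin-1 at 30 µM will form a secondary arm only.

We will not assume that a null allele improves deletion, because flox/null marrow in L929 medium has failed to produce deficient cells, for reasons not established.

Since laboratories report mixed outcomes and our recipe is not a proven improvement, a one-week pilot will precede sequencing. Marrow from three mice per genotype will be grown in both our standard medium and the M-CSF medium. Day 7 measurements will cover viable yield, residual floxed allele, caspase-8 protein, and LDH before and after stimulation.

Batches retaining caspase-8 will be excluded. Poor yield or high death will prompt a trial of the Ripk3-deficient background with matched controls, and conclusions will be limited to that background. Otherwise, we will sequence verified, unrescued cultures and rank genes from the primary contrast.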